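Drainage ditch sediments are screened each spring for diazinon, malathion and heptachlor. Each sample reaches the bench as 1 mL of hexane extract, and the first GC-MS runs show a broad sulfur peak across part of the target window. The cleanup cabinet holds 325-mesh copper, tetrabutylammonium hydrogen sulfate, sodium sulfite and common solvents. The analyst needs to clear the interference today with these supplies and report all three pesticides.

Use tetrabutylammonium (TBA) sulfite. EPA Method 3660B warns that copper can degrade these pesticides. That warning misleads when it is extended to coarse, acid-activated, well-rinsed granules of 10–40 mesh, which should leave roughly 85–90% of a solvent spike intact. The copper in this cabinet is 325 mesh, a fine powder, so the warning applies as written.

1. Prepare a blank and triplicate spiked extracts alongside the samples. TBA sulfite can lose about half of some compounds and can introduce plasticizers, so it needs its own controls.
2. Dissolve 3.39 g of TBA hydrogen sulfate in 100 mL of water. Wash three times with 20 mL of hexane to remove impurities, discard the hexane, and add 25 g of sodium sulfite.
3. Transfer each extract to a capped tube, rinsing with 1 mL of hexane so that no analyte stays behind.
4. Add 1 mL of reagent and 2 mL of 2-propanol, and shake for at least a minute. This converts sulfur to water-soluble thiosulfate.
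5. Look for sodium sulfite crystals, which show that the reagent is in excess. If none remain, add the solid in 100 mg portions until some persists after shaking.
6. Add 5 mL of water, shake for another minute, and let the layers separate for 5–10 minutes. Collect the upper hexane layer, which holds the pesticides, then dry it and concentrate it to 1 mL.
7. Add the internal standard now, so that it cannot mask cleanup losses. Inject, and confirm that the sulfur peak at m/z 64 and 256 has gone.
8. Calculate percentage recovery as 100 × (amount in spiked extract − native amount) / amount added. Judge each pesticide separately, because a good average can conceal one failure, and report the batch if the controls meet the laboratory's limits.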